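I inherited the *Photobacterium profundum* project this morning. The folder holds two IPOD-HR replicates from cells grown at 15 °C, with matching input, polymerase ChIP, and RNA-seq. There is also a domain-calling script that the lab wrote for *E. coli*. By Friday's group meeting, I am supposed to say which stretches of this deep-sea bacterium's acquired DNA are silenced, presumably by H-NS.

What does that script assume? It looks for enrichment, but the assay only reports what collects at the interphase, and bound DNA can be depleted there. My organism belongs to the same family as *Vibrio cholerae*, whose AT-rich H-NS regions often form long troughs. Its positive domains are silent too, though GC-richer and more metabolic, so silence alone would not tell me I had the right list.

I need two passes, then. The second gets sign-flipped scores and fresh percentile cutoffs, and its output stays separate. Subtracting polymerase can dig troughs at active genes, so I will discard any that are absent from plain IPOD versus input. Every call also needs low expression, support from both replicates, and decent unique input coverage.

Next I will shuffle intervals, preserving their lengths, to see which class is enriched for AT and mobile elements. Filtering on AT beforehand would make that circular. I expect the troughs to win, but I have no binding or deletion data, so Friday's slide will show both classes as candidates.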